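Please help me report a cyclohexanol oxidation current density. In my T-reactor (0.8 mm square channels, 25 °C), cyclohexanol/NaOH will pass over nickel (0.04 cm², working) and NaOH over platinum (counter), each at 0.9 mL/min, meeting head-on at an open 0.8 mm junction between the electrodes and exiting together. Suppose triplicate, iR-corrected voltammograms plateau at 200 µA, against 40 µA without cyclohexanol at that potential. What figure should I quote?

Let's start with what the subtraction assumes. We have 200 µA with cyclohexanol and 40 µA without, so we need to know whether anything else changes between those runs.

Could material cross the open junction? Each stream moves at about 23 mm/s, giving a Reynolds number near 20, so flow is laminar. With diffusivities of roughly 10⁻⁹ m²/s, molecules penetrate less than a micrometre against that flow. Cyclohexanol and dissolved hydrogen therefore leave through the outlet without reaching the opposite electrode.

Does the background really cancel? The blank includes oxygen evolution and nickel oxidation, and cyclohexanol could suppress oxygen evolution by adsorbing or consuming NiOOH. Even complete loss of the background would only move us from 160 to 200 µA. On a plateau, we expect NiOOH to be regenerated quickly, leaving a broadly similar surface at the same iR-corrected potential. Subtraction is therefore reasonable, although a strict partial current would need product analysis.

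So we take 160 µA over 0.04 cm² and quote 4.0 mA/cm² as the background-subtracted plateau current density, based on geometric area. Alongside it, we give the total (5.0 mA/cm²), blank (1.0 mA/cm²), potential, concentrations, scan rate and flow rate.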